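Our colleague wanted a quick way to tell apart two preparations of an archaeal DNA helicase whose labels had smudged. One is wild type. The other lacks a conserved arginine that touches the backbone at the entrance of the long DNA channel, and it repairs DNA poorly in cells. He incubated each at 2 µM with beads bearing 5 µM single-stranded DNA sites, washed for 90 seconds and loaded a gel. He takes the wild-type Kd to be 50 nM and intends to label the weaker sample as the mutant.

Review: The two lanes may be so alike that pipetting error decides the labels. He should identify the samples by mass spectrometry. The following steps show why, and what the gel can tell him.

Begin with the entire DNA interface. An entrance contact is one of many, and the others can hold the strand even when repair is defective. A large loss would be more credible with a small binding surface, a buried or base-specific contact, multiple lost contacts, poor folding, or barely adequate binding in this buffer.

Most importantly, compare the concentrations with Kd. Let P be total protein, R total DNA sites, and S their sum plus Kd. The bound share of protein is [S − sqrt(S² − 4PR)]/(2P). That comes to 98% for wild type and 87% for a hypothetical mutant at 500 nM. A tenfold defect could thus pass for uneven loading.

Then estimate wash losses from exp(−koff × t), the share surviving time t at dissociation rate koff if nothing rebinds. Assuming 0.002 per second, his washes leave 84%. A doubled rate leaves 70%, whereas a tenfold increase leaves 17%. Nothing he knows points to the last case, and ordinary wash salt would not ensure it.

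Once the samples are identified, he should divide each eluate band by its input. Comparable recovery would show that the mutant still binds, leaving its affinity unsettled. Outcomes for such mutants are inconsistent across laboratories, and this reasoning is borrowed from RNA binders, so he should verify it with gel shifts using trace DNA and a range of protein concentrations.

Finally, the repair defect may have another source. An exposed arginine could help recruit a repair partner, which is worth a binding test. If cysteine replaced it, a serine version would help exclude effects of unwanted disulfides.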